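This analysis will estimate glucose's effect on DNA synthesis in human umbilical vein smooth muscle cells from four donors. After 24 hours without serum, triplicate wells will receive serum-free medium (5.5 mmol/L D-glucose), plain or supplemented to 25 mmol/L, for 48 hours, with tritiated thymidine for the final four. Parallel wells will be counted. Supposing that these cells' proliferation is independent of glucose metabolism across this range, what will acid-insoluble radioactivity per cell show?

Acid-insoluble tritium tells me how much labelled thymidine entered DNA during the last four hours. Divided by cell number, it mainly reflects the fraction of cells in S phase and how fast they replicate. If glucose metabolism doesn't influence proliferation here, I need some other route for the two groups to differ.

One candidate is osmolarity. The extra 19.5 mmol/L glucose adds about 20 mOsm/L to a medium of roughly 300, an increase of 6 to 7%. Hypertonicity can slow the cell cycle, but clear inhibition generally takes something like 100 mOsm/L extra or more. Cells correct a small volume change within minutes to hours, and these will have had 44 hours before the label arrives. I'd expect any remaining effect to be small beside the variation among four donors. A well with 19.5 mmol/L mannitol would help attribute a difference if one appeared, but its absence doesn't change my prediction.

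I also wonder whether glucose could alter labelling without altering replication, by changing the unlabelled thymidine nucleotide pool that dilutes the tracer. That would need a substantial shift in nucleotide synthesis or salvage. However, 5.5 mmol/L already supplies ample glucose, slowly cycling cells at ordinary density are unlikely to exhaust it in 48 hours, and thymidylate production is tied mainly to the cell cycle. I see no particular reason to expect a sizeable shift.

So I expect essentially the same acid-insoluble radioactivity per cell at 25 and 5.5 mmol/L, with a ratio near 1 within each donor and similar cell counts in the parallel wells. Incorporation will probably be low in both groups after three days without serum, and the straightforward reading will be that glucose has no detectable effect on DNA synthesis under these conditions.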